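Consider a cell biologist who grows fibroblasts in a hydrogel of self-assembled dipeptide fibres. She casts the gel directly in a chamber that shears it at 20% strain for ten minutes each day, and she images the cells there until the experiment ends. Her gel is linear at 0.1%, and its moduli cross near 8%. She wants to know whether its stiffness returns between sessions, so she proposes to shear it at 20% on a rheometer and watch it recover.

Is that enough? Think about when a gentle test lets us down. A fibrous gel can become liquid-like with much of its network apparently still present, and so heal well, although several hundred percent strain would damage it for good. If we meant to smear it into a film, we would need to push our measurements to around 700%.

Now follow her gel through its life. It forms in the chamber, stays in the chamber, and never sees more than 20%. Severe breakage has no opportunity to occur, and her proposal is the right one.

So she lets a sample set between the plates and measures its resting modulus at 0.1% strain. She applies 20% for ten minutes at the chamber's frequency, returns to the resting measurement, and waits for G′ to level off. She does this three or four times, dividing each plateau by the very first modulus and multiplying by 100, so that any gradual loss shows. Then she reports that percentage as recovery from ten minutes at 20%, together with the waiting time.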